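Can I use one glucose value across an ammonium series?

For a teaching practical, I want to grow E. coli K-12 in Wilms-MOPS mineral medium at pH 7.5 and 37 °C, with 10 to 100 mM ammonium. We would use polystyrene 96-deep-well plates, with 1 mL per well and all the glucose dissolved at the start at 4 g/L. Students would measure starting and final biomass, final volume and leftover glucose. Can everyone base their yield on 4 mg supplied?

Use 4 mg for every well and calculate an ordinary batch yield. A concentration of 4 g/L in 1 mL gives that amount throughout your series.

Have the students multiply the final glucose concentration by the final volume, then subtract the result from 4 mg to find the glucose used. They should also subtract starting biomass from final biomass, both expressed as dry mass per well. The yield is the biomass gained divided by the glucose used. The leftover glucose reading covers any wells that stop growing before the sugar runs out.

There is a similar-looking setup where a shared value would mislead you. Standard 96-well FeedPlates release glucose gradually from crystals held in silicone. When they contain cell-free Wilms-MOPS at pH 7.5 and 37 °C, measurable delivery drops by about half once ammonium exceeds roughly 20 mM, so they need calibrating in the actual medium.

Your glucose is all in solution from the outset, which leaves no release rate to determine. Run the practical as you have designed it.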